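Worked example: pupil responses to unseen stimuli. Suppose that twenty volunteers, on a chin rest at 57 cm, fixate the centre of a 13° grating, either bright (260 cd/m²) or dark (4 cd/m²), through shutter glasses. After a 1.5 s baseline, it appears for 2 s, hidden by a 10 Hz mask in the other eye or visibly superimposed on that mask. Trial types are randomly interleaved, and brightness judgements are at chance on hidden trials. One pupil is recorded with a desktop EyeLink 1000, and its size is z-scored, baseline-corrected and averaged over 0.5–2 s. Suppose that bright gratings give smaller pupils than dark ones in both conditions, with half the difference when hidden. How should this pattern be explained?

The signal begins as a 65-fold luminance difference. The shutters discard much of the light but largely preserve that ratio, and slight leakage into the other eye cannot account for much of it. From the retina, one route leads to cortex, where the mask suppresses perception. Another leads through the pretectum to both irises, so either pupil can respond to an unseen grating. Cortical feedback can reduce the gain of this reflex.

The halving could partly reflect how the light is delivered, since superimposition changes which eye receives the grating and how it combines with the mask. This would matter greatly if visible gratings reached both eyes and hidden ones only one, but nothing described requires that. Interocular suppression itself is a sufficient and plausible cause.

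Next, the camera converts the pupil into an image, which eye rotation foreshortens. With central fixation, a shift of a degree changes apparent area by roughly one percent or less. Mimicking the light response would require much larger shifts, consistently tied to brightness, which is unlikely with these centred, interleaved stimuli. Finally, common z-scoring and baseline subtraction remove units and starting size while preserving the ratio of effects, and the 0.5–2 s window captures most of the constriction.

The pattern is therefore best explained by a pupillary light reflex that operates without awareness and is attenuated during interocular suppression. The hidden response requires no unconscious cortical perception of brightness, and the halving measures the effect of the masking arrangement, without isolating awareness itself.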